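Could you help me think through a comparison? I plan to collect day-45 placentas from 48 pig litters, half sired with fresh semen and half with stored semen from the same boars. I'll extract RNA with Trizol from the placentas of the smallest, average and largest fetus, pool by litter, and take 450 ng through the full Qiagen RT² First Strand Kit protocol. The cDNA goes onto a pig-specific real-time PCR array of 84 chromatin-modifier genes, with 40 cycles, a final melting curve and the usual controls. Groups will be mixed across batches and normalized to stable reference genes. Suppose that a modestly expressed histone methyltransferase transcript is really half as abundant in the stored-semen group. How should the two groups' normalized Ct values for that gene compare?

The detail that stands out is Trizol extraction without a separate DNase digestion. Trizol preparations often carry some genomic DNA, which the array's primers could amplify. For a modestly expressed gene, that would add a similar background to both groups and shrink the apparent difference.

However, the full RT² First Strand protocol begins with a genomic DNA elimination step, and 450 ng is within its input range. Any surviving DNA would also have to be substantial to matter. If it contributed 1% as much template as the fresh-group cDNA, a true ratio of 0.50 would read as 0.505. The array's genomic DNA control well will reveal an unusually dirty sample, so your plan already covers this.

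The stored-semen group's normalized Ct should therefore be about one cycle higher. With amplification close to a doubling per cycle, half as much template needs one extra cycle to reach threshold. Taking ΔCt as target Ct minus reference Ct, a fresh-group mean of 6.0, for example, would correspond to about 7.0 in the stored group. That gives a ΔΔCt of +1 and a relative expression of 0.5, which the analysis software may report as a fold regulation of −2.

Individual litters will scatter and the groups may overlap, so expect the one-cycle shift between the means, with 24 litter pools as the replicates in each group.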